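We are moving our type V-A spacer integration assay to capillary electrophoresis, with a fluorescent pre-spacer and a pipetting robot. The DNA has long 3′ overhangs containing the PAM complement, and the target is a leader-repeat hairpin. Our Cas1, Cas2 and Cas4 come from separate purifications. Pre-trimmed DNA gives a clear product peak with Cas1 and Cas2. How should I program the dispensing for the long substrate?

Most people would dispense all three proteins together, but expect no product peak that way. Cas1 can suppress type V-A Cas4, and changing detectors will not get the overhangs trimmed. Program two additions. First, hold the DNA with roughly 5 µM Cas4 in magnesium buffer with DTT at 18 °C for 30 minutes, tuning the exposure to avoid complete degradation. Next, dispense 1 µM Cas1, 5–10 µM Cas2 and hairpin, and hold at 30 °C for 30 minutes. Keep simultaneous wells for comparison, because this behaviour is established for just one system.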